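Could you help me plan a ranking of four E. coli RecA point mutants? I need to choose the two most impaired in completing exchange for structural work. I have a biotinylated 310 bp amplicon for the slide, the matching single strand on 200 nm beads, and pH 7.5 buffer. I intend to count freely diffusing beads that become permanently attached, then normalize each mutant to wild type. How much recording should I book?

Replace the amplicon with a target that has single-stranded ends before you book anything. On a short blunt duplex at pH 7.5, even wild type barely reacts in this assay, so you would be ranking background. Dropping to pH 6.5 only brings it to around 5% of encounters.

Anneal a 5′-biotinylated 310-mer, fully complementary to your bead strand, to a centered 240-mer. That exposes 35 nucleotides on either side. Gel-purify the hybrid to remove bare anchors. Wild type should now stick in about 10–20% of encounters, leaving room to see defects above a background of a few percent or less.

For each protein, divide wash-resistant tethers by encounters over 200 ms, and accept as products those moving like a full-duplex standard. Include no-RecA and ADP chambers.

If you see 40 encounters per field, 100 wild-type products require 100 / (40 × 0.15 × 0.65), or about 26 fifteen-minute fields. That efficiency and product fraction are provisional, so pilot each mutant.

Check your final choices by bead release from the outgoing strand. Tails may permit initiation by annealing, which could conceal defects in opening intact duplex.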